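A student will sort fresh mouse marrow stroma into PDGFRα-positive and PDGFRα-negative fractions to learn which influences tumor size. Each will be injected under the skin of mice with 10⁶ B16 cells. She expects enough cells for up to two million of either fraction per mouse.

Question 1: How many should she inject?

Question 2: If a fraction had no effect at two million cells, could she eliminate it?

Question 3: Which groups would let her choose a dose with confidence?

**Answer 1:** Begin with 10⁵ cells of each fraction. Unsorted fresh stroma suppresses B16 at this one-to-ten ratio, weakly at equal numbers, and negligibly at two to one.

**Answer 2:** No. Her fractions might also lose their effect at high doses, so she should retest with less stroma and unchanged B16.

**Answer 3:** Outcomes differ by lab, so she should compare each fraction at 0.1 and 2 per tumor cell with tumor-only controls, weighing at about two weeks. Where the low dose beats both, she should pursue that fraction at that dose.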